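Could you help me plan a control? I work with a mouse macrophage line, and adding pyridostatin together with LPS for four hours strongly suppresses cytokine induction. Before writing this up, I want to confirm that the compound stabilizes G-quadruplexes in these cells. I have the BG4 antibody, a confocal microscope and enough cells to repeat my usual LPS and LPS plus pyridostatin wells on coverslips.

Your main comparison should be pyridostatin against vehicle in cells that receive no LPS. When LPS arrives with or before the ligand, it can erase the rise in BG4 signal even though cytokines are still suppressed. Your usual wells could therefore make a working compound look inactive.

1. Check viability with LPS present, because the combination can be toxic at doses tolerated alone. Be particularly careful above 25 µM pyridostatin.
2. Treat unstimulated cells with vehicle or pyridostatin, matching the cell line, tolerated dose and four-hour exposure of your cytokine assay. If you extend the exposure, check DNA damage with γH2A.X.
3. Stain with BG4, image with identical settings, and measure intensity per nucleus.
4. Run three independent experiments. Within each, divide the treated mean by the vehicle mean. Ratios consistently above one support stabilization.
5. If you have room, include LPS alone and simultaneous treatment. The evidence for this interaction comes from one macrophage line, one ligand and one stimulus, so a pilot with all four conditions will tell you whether your cells share it.
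6. If you need elevated signal in LPS-exposed cells, give pyridostatin for four hours before LPS, since an increase established first can survive stimulation. Include a matched vehicle pretreatment, and measure cytokines on that schedule too.

A positive result lets you write that pyridostatin stabilizes G-quadruplexes in your cells at that dose. It does not establish that they stay elevated during co-treatment or cause the cytokine change. A flat co-treatment result cannot be interpreted without the ligand-only sample.

Why the increase disappears is unsettled. One proposal is that stabilization shuts down transcription, removing the single-stranded DNA from which these structures fold, so a stain at the end misses the earlier engagement.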